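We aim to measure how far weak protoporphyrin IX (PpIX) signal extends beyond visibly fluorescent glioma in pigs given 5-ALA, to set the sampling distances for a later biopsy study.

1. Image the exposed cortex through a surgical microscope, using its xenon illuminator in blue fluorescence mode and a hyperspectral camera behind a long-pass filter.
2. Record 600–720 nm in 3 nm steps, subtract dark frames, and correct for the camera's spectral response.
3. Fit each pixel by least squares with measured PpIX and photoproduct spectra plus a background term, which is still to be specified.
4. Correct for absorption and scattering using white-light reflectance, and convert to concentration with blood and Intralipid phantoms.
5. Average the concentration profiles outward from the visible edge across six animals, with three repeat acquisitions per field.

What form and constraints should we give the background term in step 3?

The distance being measured is set where PpIX is weakest, so a small background error could become a long false tail. Averaging six animals would preserve any error they share, which makes me ask what else reaches the camera between 600 and 720 nm.

Tissue autofluorescence should contribute a broad, declining curve. But a xenon lamp also emits strongly in the red, and any of that escaping the blue excitation filter will reflect off the cortex and pass straight through the long-pass filter. Lamp structure and filter ripple could give it bumps that a smooth baseline would leave for the PpIX or photoproduct spectra to fit. Dark frames cannot remove it, and the later reflectance correction cannot undo a wrong assignment. I don't know how large this leak is, but it is easy to measure.

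Collecting more light would not solve this. Longer exposure reduces random noise, but the background grows along with the signal, and PpIX bleaches meanwhile. The photoproduct term limits spectral confusion without restoring the lost PpIX, so a steady decline across the three repeats would indicate bleaching. Adding background flexibility also helps only so far, because a high-order polynomial or free spline can begin to absorb the real 635 nm peak. Spectral sampling worries me less, since 3 nm steps are adequate for that peak.

I would therefore use a small, measured background with fixed shapes and non-negative amplitudes fitted per pixel. One or two components should describe cortical autofluorescence recorded without 5-ALA, since apparently normal cortex in a dosed pig may contain the very signal being sought. Another should be the lamp leakage, recorded in blue mode from a non-fluorescent white standard through the same optics and multiplied by each pixel's reflectance spectrum.

I would take two precautions. Let the PpIX coefficient go negative, because clipping noise at zero creates a positive average that could resemble infiltration. Then run the whole analysis on undosed cortex that was not used to build the background, including vessels, and end the reported extent where the profile becomes indistinguishable from that blank. I am fairly confident in this form, though the blank will determine how weak a signal it can support.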